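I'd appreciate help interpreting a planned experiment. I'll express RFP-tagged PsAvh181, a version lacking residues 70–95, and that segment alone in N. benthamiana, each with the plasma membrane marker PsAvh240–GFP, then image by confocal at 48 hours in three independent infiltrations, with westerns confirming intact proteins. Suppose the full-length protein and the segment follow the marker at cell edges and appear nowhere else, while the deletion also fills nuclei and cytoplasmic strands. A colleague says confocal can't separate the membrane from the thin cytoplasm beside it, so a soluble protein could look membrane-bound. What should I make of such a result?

Let's draw an epidermal cell. A huge vacuole presses the cytoplasm into a layer against the plasma membrane, often thinner than the confocal can resolve. So your colleague is right about the optics, and if all we had were red and green overlapping at the edge, we couldn't tell membrane from cytosol.

Now let's add the rest of the cell. That thin layer is continuous with the strands crossing the vacuole and the cytoplasm around the nucleus, and we can resolve those easily. A soluble protein has to appear there too, and something as small as RFP carrying 26 residues should also diffuse into the nucleus. For the objection to hold, both the full-length protein and the segment would have to be soluble yet missing from all those places. The deletion shows us what a soluble version looks like in this same tissue, and it looks clearly different. Its edge signal is just what we'd expect from peripheral cytoplasm.

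Could the deletion look soluble only because RFP has been clipped off? It would take a substantial free pool to fill nuclei and strands, and the westerns show intact proteins. Could the edge signal be tonoplast or ER instead? Tonoplast would peel away from the marker around the inner side of the nucleus and line the strands, while ER would give a network and a nuclear ring. We see neither.

So we should read this as good evidence that PsAvh181 localises to the plasma membrane in N. benthamiana, with residues 70–95 necessary for that targeting and sufficient to take RFP there. It doesn't tell us whether the segment binds lipids directly or a membrane partner. Show planes through nuclei and strands for all three constructs, because that contrast answers your colleague. Plasmolysis or fractionation would add support, but the conclusion doesn't depend on them.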